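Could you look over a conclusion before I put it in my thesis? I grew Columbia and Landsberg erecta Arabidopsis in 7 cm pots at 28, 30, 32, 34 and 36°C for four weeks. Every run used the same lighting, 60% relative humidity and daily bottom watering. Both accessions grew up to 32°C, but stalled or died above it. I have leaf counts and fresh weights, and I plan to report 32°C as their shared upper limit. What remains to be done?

Reporting 32°C now could put the limit about 4°C too low and conceal a difference between the accessions. Arabidopsis can grow vegetatively at about 36°C when the air is humid enough. At your fixed 60%, the air at 36°C has more than twice the drying power it has at 22°C, and bottom watering probably cannot make the roots keep pace.

First, get the chamber to hold 80% relative humidity or more at your highest temperature, adding a humidifier if necessary. Trust a logger placed among the pots over the panel reading.

Next, raise new seedlings for a week at 17°C and repeat the 32, 34 and 36°C treatments, keeping them humid for all four weeks. Include a 60% treatment at the same temperatures. That comparison matters because the 80% recommendation reflects one laboratory's experience, and your setup may need more.

Finally, count leaves weekly and take each accession's limit from the humid runs, stating the humidity beside it. Label these as vegetative limits, since seed production requires staying below about 34°C.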